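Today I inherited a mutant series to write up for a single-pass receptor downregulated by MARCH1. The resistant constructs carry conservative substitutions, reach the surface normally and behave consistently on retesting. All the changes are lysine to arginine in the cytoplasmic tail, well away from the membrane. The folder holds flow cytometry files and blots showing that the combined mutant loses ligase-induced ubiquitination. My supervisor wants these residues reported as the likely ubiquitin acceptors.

These substitutions remove tail lysines, and the transmembrane helix is native in every construct. Arginine keeps the positive charge but cannot accept ubiquitin, so there is a direct chemical explanation for resistance, and the blots agree with it.

I would hesitate if the changes lay within the membrane and we were claiming a recognition motif. There, even a mild substitution can interfere from a segment whose sequence is dispensable, and I would want the whole helix replaced with polyvaline before calling anything required. We have no such mutants and make no such claim, so that construct would add nothing here.

I will do the ordinary analysis. For each receptor, I will take geometric mean staining with MARCH1 (P), without it (M) and in receptor-negative cells (B), then calculate 1 − (log P − log B)/(log M − log B). I will plot the mutants against wild type beside the blots. The text will say that these lysines are needed for downregulation and are the likely acceptors, as my supervisor proposed.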